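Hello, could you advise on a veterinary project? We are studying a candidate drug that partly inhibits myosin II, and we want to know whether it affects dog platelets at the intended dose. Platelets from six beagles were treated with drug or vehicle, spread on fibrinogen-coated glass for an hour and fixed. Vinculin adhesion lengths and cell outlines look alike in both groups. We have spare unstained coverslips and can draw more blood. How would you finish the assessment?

Similar lengths cannot clear the drug, since partial myosin inhibition can leave adhesion dimensions intact while their contents loosen. Measure packing on the spare coverslips, processing each dog's pair identically. Cluster vinculin STORM localisations with DBSCAN, and look for greater cluster area and fewer localisations per unit cluster area. Use STED to look for dimmer myosin IIA clusters and less background-subtracted F-actin intensity per bundle width. Support for this signature is limited, and dogs need separate validation, so add a 3 µM blebbistatin benchmark and confirm any weakening with micropost arrays.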